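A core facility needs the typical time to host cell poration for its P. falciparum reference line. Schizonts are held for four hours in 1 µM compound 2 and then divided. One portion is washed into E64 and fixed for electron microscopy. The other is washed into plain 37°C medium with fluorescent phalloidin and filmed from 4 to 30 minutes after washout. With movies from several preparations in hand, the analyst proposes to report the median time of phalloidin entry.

First establish what the timed cells were bathed in, because that decides what their times mean. These were in plain medium with phalloidin, so the proposed median is appropriate.

To see why, let V be the time from washout to vacuole rupture, and let A be the further wait until poration. Poration occurs at P = V + A. The host cell bursts at R = P + B, where B is normally seconds.

When E64 is used to prevent bursting, the observed time becomes P + D, where D is any delay the drug imposes on the earlier steps. D can be about as large as P and need not be equal between lines. Evidence on it differs from lab to lab, so anyone filming in E64 should check it against an untreated chamber. Here the drug went only to the fixed portion, after the split. For every filmed cell, D = 0.

The ordinary calculation therefore follows.

1. Convert frames to time from washout. For frame n and a frame interval of d minutes, t = 4 + (n − 1)d.
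2. Take P as the first frame showing phalloidin entry. If entry cannot be resolved, record R as an upper bound, which is close because B is short.
3. Enter cells already ruptured in the first frame as P ≤ 4 minutes. Removing them would push the median later.
4. Keep cells that have not porated by the end as P > 30 minutes, and report the fraction that never ruptures.
5. Rank all cells in each preparation and find the time by which half have porated. The early and late cells hold their ranks without exact values, provided the halfway point lies within the movie.
6. Report those medians and their spread across preparations.

The same distributions can set the facility's future recording window without adjustment.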